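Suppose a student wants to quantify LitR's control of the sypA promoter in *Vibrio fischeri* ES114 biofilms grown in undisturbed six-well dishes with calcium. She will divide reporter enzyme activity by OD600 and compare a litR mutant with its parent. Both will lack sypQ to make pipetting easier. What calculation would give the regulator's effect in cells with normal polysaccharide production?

Measure the sypQ-intact pair alongside the deleted pair, in the same dish conditions, and calculate a ratio for each across biological replicates.

To see why, write a reading as M = T × F, where T is true activity per cell and F combines recovery, lysis and normalisation errors. Then:

R = M(mutant)/M(parent) = [T(mutant)/T(parent)] × [F(mutant)/F(parent)].

A shared deletion cancels only if it multiplies both readings equally. Here it does not: R is near two without sypQ and barely above one with it. Either bracket could be responsible, and which one is still unknown. Unequal ratios should therefore both be reported at first.

The equation suggests a remedy, as yet unproven, which is to bring the second bracket to one. Harvest all four cultures whole, including film and wall growth, lyse mechanically, confirm lysis, and replace OD600 with total protein.

If the ratios now meet, the routine assay was probably at fault, so take the whole-culture value. If they still differ with recovery, lysis and normalisation verified, take the intact ratio.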